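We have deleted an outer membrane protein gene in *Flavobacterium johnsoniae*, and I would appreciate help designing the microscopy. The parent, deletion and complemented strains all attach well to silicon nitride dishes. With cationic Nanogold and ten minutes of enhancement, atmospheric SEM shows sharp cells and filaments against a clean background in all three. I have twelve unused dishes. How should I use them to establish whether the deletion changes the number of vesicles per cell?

Spend them on a preparation that stains lipid. Your clean background may contain vesicles, since enhanced Nanogold shows them poorly, probably because each carries so little metal. Photographing more fields would preserve that undercount. Adding modified NCMIR staining matters most here.

Assign three dishes to each strain. Use two others for purified vesicles, one with gold only and one fully stained, and stain the last with only medium in it to reveal precipitates.

Plan on two days, handling reagents in a fume hood at room temperature unless noted. "Wash" below means distilled water, and three 3-minute changes are a sensible start.

1. Give the dishes 30 minutes in 1% paraformaldehyde/3.5% glutaraldehyde in 0.1 M phosphate, pH 7.4, then rinse.
2. Incubate with 6 µM cationic 1.4 nm Nanogold for 20 minutes and wash. Gold-enhance for 10 minutes and wash again.
3. Rinse with pH 7.4 buffer containing 0.15 M cacodylate and 2 mM calcium chloride.
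4. Add 2% osmium tetroxide/1.5% potassium ferricyanide in that buffer for 20 minutes, then wash. Check the bottle, because standard NCMIR recipes use ferrocyanide.
5. Use filtered 1% thiocarbohydrazide for 20 minutes to anchor the next osmium layer, then wash.
6. Follow with 2% aqueous osmium tetroxide for 30 minutes and wash.
7. Hold overnight in 2% aqueous uranyl acetate at 4 °C and wash.
8. Add 0.4% lead citrate for 2 minutes and wash.
9. Cover with approximately 10 mg/mL glucose against radicals, and view at 30 kV, up to around 20,000×.

Accept low counts only if the purified vesicles are visible. The stain's advantage is qualitative, and nobody has established which steps are dispensable, so keep them all. Confirm budding with negative-stain TEM, and give results both per cell and per 100 µm². You will see only about 2–3 µm beyond the film, so assay supernatants separately for total release.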